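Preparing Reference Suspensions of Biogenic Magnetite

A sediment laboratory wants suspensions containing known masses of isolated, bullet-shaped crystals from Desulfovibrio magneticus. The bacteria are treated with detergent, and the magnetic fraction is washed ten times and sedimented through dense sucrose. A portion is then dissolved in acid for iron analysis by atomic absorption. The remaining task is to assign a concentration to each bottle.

The customary calculation divides iron mass by 0.72 to obtain magnetite mass, but it also counts the contents of any intact bacteria as isolated crystals. Neither magnets nor sucrose reliably remove these bacteria, and most of their iron may be in other forms.

Establish that the material is free of cells before labeling it. Scan many electron microscopy fields at low magnification. If bacteria appear, apply cold, pulsed sonication and repeat the purification.

For every batch, also obtain the intact fraction, u, from counts made with a permeant DNA dye before and after disruption. The assay runs high by a factor of 1 + k × u / [f × (1 − u)], where k is cell recovery relative to crystal recovery and f is the proportion of cellular iron in magnetite. Taking k as 0–1 and f as 0.25–0.45, just 5% intact cells could add up to about 20%.

These limits are theoretical, and f may be lower in this organism or medium. Test an aliquot by disrupting it thoroughly and rewashing it beside one that is only rewashed. Extra iron loss as the cells disappear points to carryover.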